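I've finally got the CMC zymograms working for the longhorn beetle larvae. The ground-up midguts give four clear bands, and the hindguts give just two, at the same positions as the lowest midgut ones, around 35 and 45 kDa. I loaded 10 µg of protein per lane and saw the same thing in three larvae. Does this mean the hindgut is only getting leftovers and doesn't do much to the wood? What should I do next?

Carryover from the midgut is my best bet for those two bands, since longhorn larvae make their own cellulases there, and 35 and 45 kDa are plausible sizes. But it doesn't follow that the hindgut does little. Surviving enzymes may keep working there, and CMC gels mainly show soluble endoglucanases that tolerate your electrophoresis conditions. Microbial enzymes bound to cells or wood are easily discarded with the pellet. Equal protein loading also hides how much activity each region holds. And grinding whole midguts can exaggerate their role, since enzymes in the wall probably can't reach wood inside the peritrophic membrane.

I'd do these next, starting with the first two:

- Measure total activity in each region's contents in five or six feeding larvae. Ligate the boundaries before cutting, slit each segment and any peritrophic membrane, and rinse out the fluid and all the wood without scraping. Assay the wall separately, since its share varies between species. For each fraction, test both supernatant and resuspended pellet. Start with 1% CMC at pH 5.5 and 30°C for 30 to 60 minutes, then compare regions at their own luminal pH. Use DNS with a zero-time blank for each extract, since gut contents already hold sugars. Include xylan, and Avicel with a longer incubation.
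- Rerun the gel with 10, 20 and 40 µg of hindgut protein beside a midgut dilution series. If diluted midgut shows the same two bands, the upper ones may simply be below detection. Give midgut wall and contents their own lanes to see whether the upper bands reach the lumen. Add protease inhibitors during extraction, since smaller bands can be active fragments.
- If the enzymes' origin matters, cut matching bands from a parallel stained lane for mass spectrometry. Shared peptides are much better evidence than shared size, and transcripts confined to the midgut would make carryover convincing.
- To see where wood is actually digested, compare cellulose content in the food, late midgut contents and fresh frass, pooling larvae as needed. Lignin serves as a rough internal marker, although some longhorns modify it.

Low total activity in hindgut contents relative to midgut contents, with little further cellulose loss between midgut and frass, would support your reading. Substantial pellet activity or continued cellulose loss would suggest a real hindgut contribution, and make its microbes worth investigating.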